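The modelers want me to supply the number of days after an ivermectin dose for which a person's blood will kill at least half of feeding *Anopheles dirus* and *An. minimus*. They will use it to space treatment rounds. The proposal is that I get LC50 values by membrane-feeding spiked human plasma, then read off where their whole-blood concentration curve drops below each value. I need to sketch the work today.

Both durations depend on the LC50 values, so those must describe blood. Plasma won't give me that. In this part of the curve it kills fewer *An. dirus* than blood does, which would set the threshold too high and make the window too short. It kills more *An. minimus*, so I would promise too many days for that species. I'd see nothing odd along the way, with feeding and no-drug survival about the same on either meal.

Could the modelers just rescale? A factor taken from one species would worsen the other's error, so I won't offer one.

Instead, I'll spike fresh whole blood, using one part hundredfold working solution to 99 parts blood, across a range bracketing each LC50. Our frozen blood is out because too few mosquitoes would feed. I'll also end any multivitamin syrup at 48 hours after emergence, since prolonged syrup inflates the *An. dirus* threshold too.

I'll fit ten-day mortality separately for each species, allowing for control deaths, and send the time that the blood curve spends above each blood-fed LC50.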